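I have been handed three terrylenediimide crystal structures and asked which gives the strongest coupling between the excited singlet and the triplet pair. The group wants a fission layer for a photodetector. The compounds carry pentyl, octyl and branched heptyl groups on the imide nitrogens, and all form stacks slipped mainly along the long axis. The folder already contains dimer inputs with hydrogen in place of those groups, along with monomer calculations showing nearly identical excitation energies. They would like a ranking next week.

A quick ranking from these inputs could put the wrong crystal first. A side chain lying over the neighbour's π core can change the coupling at fixed packing while leaving excitation energies alone. In perylenediimides the change can approach twofold and go either way, so I cannot scale it out. That evidence is computational and narrow, and the contact explanation is inferred from geometry. My longer core and branched chain need their own tests.

First I will restore the chains and look for atoms close to the partner's core. Wherever I find them, I will keep the chain through the contacting atoms, at least to ethyl, in its crystal orientation. The slips and spacing stay fixed. Checking hydrogen against methyl would give false comfort, because both can lose the same contact.

Next I need ground, excited singlet, triplet, cation and anion states for each monomer, starting from CASSCF(8,8). Using nonorthogonal configuration interaction, I will mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair. Omitting them could leave the coupling about ten times too small. Then I evaluate

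V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²),

where H and S are Hamiltonian and overlap elements of the resulting initial and final states. I must check both exciton combinations, since the dark one may dominate.

For every packing with contacts, I will compare V for the trimmed and full substituents at one affordable level, lengthening the cap until they agree. That model then serves for the remaining calculations.

I will rank two crystals only if their difference clearly exceeds the remaining truncation error. If the group wants relative rates, I will compare V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation. The existing hydrogen-capped inputs should still serve for those energies.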